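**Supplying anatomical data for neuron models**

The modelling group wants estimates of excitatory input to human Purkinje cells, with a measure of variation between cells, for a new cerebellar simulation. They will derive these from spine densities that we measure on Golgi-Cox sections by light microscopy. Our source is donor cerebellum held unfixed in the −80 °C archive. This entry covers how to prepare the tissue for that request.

Impregnate the tissue for 30 days in an ice-water bath. The modellers will treat our spine counts as a guide to synapse numbers, so every spine that fails to stain becomes missing input in their simulation. At 37 °C, very few spines show in this tissue. A month at room temperature reveals about 75% fewer neurons than the cold does, leaving far fewer cells from which to estimate variation. Autolysis may be responsible, though that is unproven.

1. **Thaw the block and slice it at 3 mm.** Thin slabs let the reagents reach the interior.
2. **Place the slices in 1% potassium dichromate, 1% potassium chromate and 1% mercuric chloride.** These salts produce the deposit that makes cells visible. They are toxic, so wear protection and collect all waste.
3. **Surround the jar with ice and water, and exclude light.** This step makes the largest difference. Check the ice daily. Do not substitute the refrigerator, where neuron yield is about 20% lower.
4. **Change the liquid on days 1, 8, 15, 22 and 28.** This keeps the reagents fresh. Return the jar to the bath promptly each time.
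5. **End impregnation on day 30.** Neuron numbers are similar by day 15, but spines and branches are less complete, and the input estimates depend on them.
6. **Section the slabs and count spines across many filled cells.** An occasional long dendrite is no evidence of a good preparation, because poorly stained warm tissue has those too.

Tell the modellers that maximum visible dendritic reach is reduced by this procedure, by roughly 15% relative to room temperature and 30% relative to 37 °C. If they also need the longest extent of a few cells, stain a separate slab warm for that purpose. Take all spine densities for the model from the ice-water slabs.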